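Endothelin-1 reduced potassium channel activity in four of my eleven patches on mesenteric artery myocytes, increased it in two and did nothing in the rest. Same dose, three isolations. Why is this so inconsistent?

My best bet is that endothelin has opposing effects, assuming these are cell-attached BK recordings. In order of likelihood:

1. Calcium release activates BK while PKC inhibits it, so the result depends on timing and store loading. Reanalyze the first minute separately from minutes 3 to 10. Then try holding calcium high with 1 µM ionomycin in 1.8 mM calcium, adding endothelin once NPo plateaus. This should prevent a further calcium rise (check by imaging), whereas depleting calcium may disable the inhibition too.
2. Endothelin depolarizes the cell, shifting your patch voltage. Changed unitary amplitude gives this away, and a 140 mM potassium bath fixes it.
3. Spontaneous NPo fluctuations mimic responses. Compare three-minute baselines with vehicle controls.
4. Digestion damages receptors. If nonresponders cluster by isolation, shorten it.

Apply endothelin only once per dish, since it barely washes out and desensitizes neighboring cells. If scatter persists, use perforated patch to average over all the channels.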